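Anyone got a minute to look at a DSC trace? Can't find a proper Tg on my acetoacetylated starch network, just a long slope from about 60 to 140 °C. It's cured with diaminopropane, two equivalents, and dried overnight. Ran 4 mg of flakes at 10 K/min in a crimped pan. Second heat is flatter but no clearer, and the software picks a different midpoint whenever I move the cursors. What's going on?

That slope is most likely water evaporating. Starch holds several percent after overnight drying, and a crimped pan lets it escape over just that range, which explains the flatter second heat. Leftover diaminopropane may contribute, since it boils near 140 °C. I wouldn't report any of those midpoints.

To check, reweigh the pan, as a 5% loss would be 0.2 mg. TGA is better still because it also shows where decomposition starts.

The Tg itself is probably weak and broad, as is common in crosslinked starch, or above your scan range. Grind the flakes, dry them under vacuum at 80 °C to constant weight, and press 10 to 15 mg into a flat disc for good contact. Use a pierced lid, hold at 120 °C for 20 minutes, cool to −20 °C, then heat at 20 K/min to about 180 °C, staying below decomposition. A real Tg will repeat on the next heat and appear on cooling.

If you get only a hint, anneal about 15 °C below it for a few hours, cool and rescan, as the relaxation peak helps locate it. Failing that, try modulated DSC or the much more sensitive DMA, using a powder pocket for flakes. Dry starch networks can decompose before softening, so there may be no accessible Tg.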